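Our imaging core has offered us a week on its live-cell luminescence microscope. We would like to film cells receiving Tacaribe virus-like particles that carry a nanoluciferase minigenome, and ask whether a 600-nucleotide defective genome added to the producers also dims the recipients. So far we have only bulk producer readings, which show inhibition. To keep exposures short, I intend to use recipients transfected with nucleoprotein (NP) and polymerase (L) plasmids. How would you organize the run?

Film untransfected recipients as your primary condition, and accept longer exposures. In this system, overexpressing NP and L in recipients raises the light output but can erase most of the difference you want to see. The defective genome probably competes for replication proteins, so its effect fades when they are plentiful.

1. Keep NP and L limiting in the producers, with enough minigenome for a strong signal. Halving both helpers should clearly reduce the output.
2. Use a minigenome close to natural segment length, because a defective genome of your size may fail to inhibit a very short one.
3. Prepare producers with the defective genome, without it, and without L. Collect their supernatants at 72 hours.
4. Share each supernatant between chambers of untransfected cells and chambers given NP and L. Image for 72 hours, using fixed settings within each recipient type and avoiding saturated pixels.
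5. Verify that the untransfected control is clearly brighter than the no-L background and dims with diluted supernatant. If longer exposures cannot provide enough signal, titrate helpers scaled to chamber area and repeat this test before accepting a negative result.
6. For each recipient type, divide the light per field with the defective genome by the light without it, at the same time point and cell density. A value below one in untransfected chambers alongside a value near one in supplemented chambers means the helpers are concealing inhibition.
7. Quantify both RNAs in the released particles. Dimmer recipients may have received less minigenome, may be experiencing continued competition, or both. Distinguishing these takes a further comparison with matched minigenome input.

Support for masking covers only one helper dose and time point, and a signal plateau or secondary spread could also contribute. Inspect the ratios throughout your films as well as in the last frame.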